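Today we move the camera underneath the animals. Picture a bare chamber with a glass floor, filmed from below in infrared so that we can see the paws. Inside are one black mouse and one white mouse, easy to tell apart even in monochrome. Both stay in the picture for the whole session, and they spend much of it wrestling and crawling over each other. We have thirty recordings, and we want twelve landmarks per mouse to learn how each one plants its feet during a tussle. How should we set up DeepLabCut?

Most of you would choose the multi-animal project. That pipeline has to detect points, assemble bodies, and link them through time, and in a tussle it drops points and swaps identities. Labeling more frames barely helps.

Instead, create a single-animal project, `multianimal=False`, and write identity into the names: `black_nose`, `white_nose`, and so on, making 24 parts. This mode always predicts every named point, and the coats tell it whose point is whose. Connect the skeleton only within each mouse. Label both mice in every training frame, include lots of wrestling, and add about 200 frames at a time until held-out accuracy flattens.

The evidence for this is limited, so test both modes on hand-labeled clips from your own camera. Divide correct points by all the points you labeled. If you divide by predicted points, a tracker pays nothing for skipping the hard ones.

Finally, a model that always answers will sometimes misplace a paw or pick the wrong one. Count those errors separately from identity errors, and flag sudden jumps.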